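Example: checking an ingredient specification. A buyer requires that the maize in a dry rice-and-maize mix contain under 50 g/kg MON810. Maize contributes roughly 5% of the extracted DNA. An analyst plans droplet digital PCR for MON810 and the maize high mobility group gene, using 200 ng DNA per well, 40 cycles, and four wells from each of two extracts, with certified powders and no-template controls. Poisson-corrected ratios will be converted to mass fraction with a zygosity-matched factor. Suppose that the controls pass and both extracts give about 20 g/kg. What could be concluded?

Let's follow the maize from powder to number. Extraction leaves some DNA behind, and rice may yield differently from maize, but both our targets come from the maize, so those losses largely cancel. Rice contributes to neither count.

Next, 200 ng in the well gives us about 10 ng of maize DNA, or roughly 3,700 reference copies. At 20 g/kg, with hemizygous material, we expect roughly 30 to 40 MON810 copies. Is that too few? Some stay in dead volume or unread droplets, but reference copies are lost in the same proportion. Across eight wells we still count around 150 to 200 positives, giving roughly 7 to 8% counting error. Low numbers add scatter here without appreciable bias, and clean blanks show that stray positives contribute little.

Finally we convert to mass. Kernel tissue composition can shift the factor somewhat even with zygosity matched, but we would need a 2.5-fold underestimate to reach the limit. That is implausible with passing certified powders and agreeing extracts.

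We can conclude that the maize in the sampled mix contains about 20 g/kg MON810 and comfortably meets the specification. The figure is already relative to maize, so we make no correction for its 5% share.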